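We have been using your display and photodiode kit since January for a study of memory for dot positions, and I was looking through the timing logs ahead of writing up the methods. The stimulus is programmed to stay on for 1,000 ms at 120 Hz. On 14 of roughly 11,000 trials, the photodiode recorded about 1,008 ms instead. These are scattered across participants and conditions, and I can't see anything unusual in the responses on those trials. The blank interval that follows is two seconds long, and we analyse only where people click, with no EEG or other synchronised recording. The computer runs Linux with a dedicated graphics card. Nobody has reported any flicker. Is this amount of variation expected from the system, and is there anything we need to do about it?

Yes, this is expected, and you don't need to change anything. One frame at 120 Hz lasts 8.33 ms, so on those trials the dot stayed on for 121 frames instead of 120. That usually happens when the computer briefly misses a refresh deadline, and 14 in 11,000 trials (about 0.13%) is a low rate.

An extra 0.8% of viewing time, scattered across conditions and followed by a two second blank, will have no meaningful effect on where people click. It wouldn't cause flicker either, since the same image simply stays up slightly longer. Keep all 14 trials in the analysis.

For the methods, you could write: "Stimuli were presented for 1,000 ms (120 frames at 120 Hz), with durations verified by photodiode. On 14 of approximately 11,000 trials (0.13%), presentation lasted one additional frame (about 8 ms). These trials were retained."

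Add the exact trial count and archive the timing logs with your data.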